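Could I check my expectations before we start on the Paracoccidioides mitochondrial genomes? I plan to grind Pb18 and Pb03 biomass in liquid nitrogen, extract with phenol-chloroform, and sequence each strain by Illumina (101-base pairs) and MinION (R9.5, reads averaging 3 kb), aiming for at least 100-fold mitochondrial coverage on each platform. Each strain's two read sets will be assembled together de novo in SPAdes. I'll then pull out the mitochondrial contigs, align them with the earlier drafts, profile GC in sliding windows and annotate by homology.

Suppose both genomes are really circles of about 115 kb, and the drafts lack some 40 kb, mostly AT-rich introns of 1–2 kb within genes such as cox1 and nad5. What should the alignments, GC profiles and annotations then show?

Let's start with what SPAdes relies on. It was developed for bacterial genomes, and in hybrid mode it builds a graph from short reads, then uses long reads to cross repeats and gaps. So we need reasonable Illumina coverage and long reads that outspan the ambiguous stretches.

Could our extra 40 kb be misjoins? Similar introns and AT-rich repeats can tangle a graph built from 101-base reads. But these introns are 1–2 kb, and with 3 kb reads at 100-fold we'd expect roughly dozens of molecules to cross each one with both flanks attached. A local error is possible, but inventing a third of the genome against that evidence is implausible. Mapping the reads back will show the support at each junction.

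Could AT richness starve the graph? Library PCR can depress coverage there, but even a fivefold dip leaves about 20-fold, and MinION reads can bridge short dropouts. At worst we'd expect a few homopolymer errors in those patches.

So we should recover a circle of about 115 kb per strain. The drafts should align at near identity over roughly 75 kb, in blocks separated by new sequence, mostly inside genes such as cox1 and nad5. With windows of a few hundred bases, those additions should generally coincide with GC troughs relative to the exons. Annotation with genetic code 4 should give essentially the usual mitochondrial gene set, with longer, intron-rich genes, some previously fragmented genes completed, and probably intronic homing endonuclease or maturase ORFs. The spliced exons should encode proteins of normal length.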